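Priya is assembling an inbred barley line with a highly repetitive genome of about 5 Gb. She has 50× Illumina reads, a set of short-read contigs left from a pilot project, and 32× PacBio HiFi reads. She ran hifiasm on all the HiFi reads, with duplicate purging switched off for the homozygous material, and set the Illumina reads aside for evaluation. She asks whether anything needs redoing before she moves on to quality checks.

Nothing needs redoing. A large, repetitive genome does call for extra preparation when long reads are sparse and noisy and a hybrid assembler such as DBG2OLC relies on short-read contigs to find their overlaps. Collapsed repeats among those contigs then connect unrelated reads, so it is worth selecting the contigs by depth and length beforehand.

Priya, however, has 32× HiFi data. These reads are accurate and plentiful enough to be overlapped directly, which is what hifiasm did. The pilot contigs never entered the assembly, so they cannot have misled it, and filtering them would change nothing. Direct assembly was the right choice.

She should go ahead with the ordinary checks. These include comparing total length with the expected genome size, recording N50, and running BUSCO for missing or duplicated genes. Mapping the Illumina reads should show a high proportion of proper pairs and one main peak each for depth and insert size. If those look sound, the contigs are ready for scaffolding and annotation.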